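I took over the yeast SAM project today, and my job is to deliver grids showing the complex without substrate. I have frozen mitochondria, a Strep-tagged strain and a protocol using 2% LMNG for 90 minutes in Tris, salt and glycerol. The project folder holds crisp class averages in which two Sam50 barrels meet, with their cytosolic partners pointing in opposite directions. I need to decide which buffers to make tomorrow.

Those cytosolic subunits point opposite ways, although in a mitochondrion they would share one side. I am probably seeing dimers formed after extraction, so I cannot trust their gates, and classifying them away would waste particles.

I will make the solubilization, wash and elution buffers with 200 mM arginine, check their pH, and keep the sizing buffer arginine-free. Blue-native PAGE beside an untreated batch will show whether single complexes increase and survive concentration. My fallback is a thermal unfolding and aggregation screen, with hits added at extraction and assessed on native gels.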